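Dear student,

A test pitched for a strong responder can turn "less" into "none", because a weaker one never reaches the point of giving a signal.

A weakened bacterial CRISPR defence, for example, may offer no protection in a phage plaque test, although it still rejects incoming plasmids. The test suits the intact defence, but its repeated rounds of infection probably overwhelm a partial one.

Similarly, stripes of a guidance protein can repel one population of embryonic neurons while another lies scattered across them, seemingly indifferent. With five times as much protein, the second population gathers on the stripes. The mechanisms differ, but in both cases real ability goes unrecorded. Now to your proposal.

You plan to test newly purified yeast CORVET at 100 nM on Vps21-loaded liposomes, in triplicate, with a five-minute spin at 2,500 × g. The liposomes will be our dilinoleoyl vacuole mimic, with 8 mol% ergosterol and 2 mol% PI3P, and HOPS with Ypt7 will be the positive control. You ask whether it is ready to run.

You too are judging a newcomer under conditions that suit an established performer. HOPS corresponds to the intact defence or the easily repelled neurons, and PI3P to the protein on the stripes. Your control would pass, CORVET would tether poorly, and you might discard a good preparation.

The CRISPR problem calls for another assay, but yours, like the stripes, needs a higher dose. CORVET happens to require about 10 mol% PI3P for efficient tethering. Raise yours from 2 to 10, and lower PC from 45.6 to 37.6 mol%. Leave the other lipids alone, because even that much PI3P fails in simple dilinoleoyl PC/PE. Add buffer-only and Rab-free tubes, and then go ahead.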